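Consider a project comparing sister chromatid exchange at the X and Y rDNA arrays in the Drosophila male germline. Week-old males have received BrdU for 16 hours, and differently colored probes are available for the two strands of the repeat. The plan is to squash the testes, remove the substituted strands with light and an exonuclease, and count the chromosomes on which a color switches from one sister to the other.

The usual choice for a testis squash is 45% acetic acid/2.2% formaldehyde, but even a few minutes in it can allow hybridization that owes nothing to BrdU. The acid probably introduces breaks from which exonuclease III can attack either strand. A probe may consequently mark both sisters on a chromosome that never underwent exchange, or blur a true switch.

Instead, swell the testes in 0.5% sodium citrate for 5–10 minutes and **fix them in 13% acetic acid/4% formaldehyde for 4–5 minutes**. Each milliliter takes 620 µL water, 250 µL 16% formaldehyde and 130 µL glacial acetic acid. Continue with squashing, Hoechst and UV treatment, and digestion. At hybridization, denature the probes alone.

Process testes from flies raised without BrdU alongside the samples, and compare X with Y only once those slides are essentially dark. If they fluoresce, reduce the acid further while checking that the spreads stay readable. This control matters because the recipe derives from bench experience, and the magnitude of the artifact has not been measured.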